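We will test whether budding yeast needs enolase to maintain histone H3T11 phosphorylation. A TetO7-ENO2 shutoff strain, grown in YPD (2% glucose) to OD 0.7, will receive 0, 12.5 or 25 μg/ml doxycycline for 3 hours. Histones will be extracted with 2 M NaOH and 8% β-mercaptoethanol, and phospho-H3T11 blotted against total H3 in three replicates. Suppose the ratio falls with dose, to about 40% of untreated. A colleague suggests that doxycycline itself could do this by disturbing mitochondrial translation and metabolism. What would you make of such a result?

Let's start with where the colleague's worry comes from. Doxycycline inhibits bacterial ribosomes and can impair mitochondrial translation, which matters in cells that depend on respiration. Using it as a neutral switch assumes that our cells are largely indifferent to that action. Here we have budding yeast in 2% glucose, fermenting, with respiration substantially repressed. From OD 0.7, three hours gives us roughly two doublings at most, so glucose should remain available.

Now we can size the side effect. The drug would have to remove 60% of a histone mark in three hours, at doses that yeast generally tolerates with little change in growth or gene expression. Existing respiratory proteins would persist through much of that time, and glycolysis would carry on regardless. That makes it an unlikely explanation. By contrast, enolase makes phosphoenolpyruvate, which the pyruvate kinase Pyk1 uses to phosphorylate H3T11, so we have a direct route from shutoff to signal.

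We should also ask whether the switch can act quickly enough, because it stops transcription and enolase is abundant and stable. Dilution by growth might leave roughly a quarter to a half of the Eno2, and Eno1 remains, although it is the minor form in glucose. That fits a partial fall in the mark. Both doses may be near full repression, so we should give more weight to treated versus untreated than to the step between doses.

We would therefore read the result as good evidence that yeast needs Eno2 to maintain normal H3T11 phosphorylation in glucose, most likely through glycolytic supply of phosphoenolpyruvate. Giving the same doses to the parental strain with its native ENO2 promoter is an easy way to answer the colleague, and we would expect its ratio to stay essentially flat.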